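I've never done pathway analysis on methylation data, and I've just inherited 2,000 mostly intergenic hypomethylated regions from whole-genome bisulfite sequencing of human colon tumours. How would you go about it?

I'd use GREAT (or rGREAT), which takes regions directly and allows for large gene territories attracting more hits.

1. Confirm the genome build and how the regions were called.
2. Separate focal regions from blocks spanning tens of kilobases or more, and flag partially methylated domains. These lose methylation broadly in colon tumours and produce misleading hits such as olfactory receptors.
3. Build a background from adequately covered regions, matched for length and CpG density, including your own.
4. Run the default basal-plus-extension rule with GO Biological Process, reporting fold enrichment and FDR below 0.05. Check that hits aren't driven by one gene cluster.

If you later refine the assignments with enhancer-gene links, give unlinked regions their nearest gene, since the catalogues are incomplete and dropping those regions loses signal.

Also try HOMER for motifs and LOLA for colon enhancer overlap, which often reveal more than pathways for intergenic regions. Skip missMethyl, which is designed for arrays.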